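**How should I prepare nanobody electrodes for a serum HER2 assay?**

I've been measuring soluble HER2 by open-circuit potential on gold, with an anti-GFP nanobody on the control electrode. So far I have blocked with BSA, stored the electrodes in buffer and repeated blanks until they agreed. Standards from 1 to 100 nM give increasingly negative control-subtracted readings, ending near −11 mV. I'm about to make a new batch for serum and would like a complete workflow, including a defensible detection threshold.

**Best answer**

The most important addition is to test your control with protein. Its potential can increase after protein exposure even though it is BSA-blocked and the proteins wash away. Matching blanks won't reveal this, nor will measuring retained mass. Subtraction would then make your negative HER2 response look larger than it is.

If your controls already hold steady in HER2-free matrix and all standards, keep your preparation. Otherwise, use this workflow, in which step 2 is the essential change.

1. Attach the nanobodies in buffer with 0.1% BSA. Wash with the same buffer, followed by 1× PBS.
2. **Keep every sensing and control electrode overnight at 4 °C in 10 nM lysozyme (about 0.14 µg/mL) in 1× PBS.**
3. The next day, wash with 1× PBS and leave them in blank sample buffer for 15 minutes at room temperature.
4. Wash with 0.001× PBS and measure baselines in it.
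5. Apply each sample for 15 minutes at physiological ionic strength, then wash and measure exactly as for the baseline.
6. Take spare treated and untreated controls through HER2-free matrix and the whole standard series. This shows how large the artifact is on your surface. Treated controls should vary no more than blanks.
7. Graph each electrode's change before subtracting. The trend with concentration should belong to the HER2 electrode.
8. Verify that binding is intact. By impedance, expect conditioning to add somewhat under a tenth to charge-transfer resistance, and 100 nM target roughly another fifth.
9. Put unrelated proteins on the sensing electrodes too, since different nanobody coatings can move in opposite directions.
10. Set the threshold at the mean of protein-exposed controls minus three standard deviations.

Experience with this treatment is limited, its mechanism is unsettled, and clinical samples can still occasionally move a treated control. Lysozyme is also cationic and may associate with acidic analytes. If it disturbs your assay, look for another dilute protein blocker that steadies the control without weakening the HER2 response.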